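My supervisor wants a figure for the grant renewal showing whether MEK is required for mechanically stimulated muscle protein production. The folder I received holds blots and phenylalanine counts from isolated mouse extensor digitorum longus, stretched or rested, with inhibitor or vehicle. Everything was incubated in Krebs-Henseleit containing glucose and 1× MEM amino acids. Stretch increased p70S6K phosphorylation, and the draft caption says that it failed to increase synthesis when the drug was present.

That caption implies a block, so I must first see whether stretch raised synthesis with vehicle alone. It may well not have. This buffer can permit mTOR activation while concealing the rise in translation, making any drug look effective. Phosphorylation cannot stand in for the missing positive control.

I'll propose moving to DMEM with 25 mM glucose, where both readouts can respond. Support for the switch is limited to a single lab, so my first run will compare stretched and resting vehicle muscles. I'll calculate each rate by dividing cpm per mg protein by the product of medium cpm per nmol phenylalanine and labeling hours.

Once that rate clearly rises, I can use the difference and its scatter to size all four groups, with counts and blots both obtained in DMEM. Stretched muscles given inhibitor need resting controls given inhibitor, because blocking MEK lowers basal p70S6K phosphorylation while sparing its response to stretch. The figure should then compare the stretch-induced gain in synthesis with and without drug. Until then, I'm holding back the caption.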